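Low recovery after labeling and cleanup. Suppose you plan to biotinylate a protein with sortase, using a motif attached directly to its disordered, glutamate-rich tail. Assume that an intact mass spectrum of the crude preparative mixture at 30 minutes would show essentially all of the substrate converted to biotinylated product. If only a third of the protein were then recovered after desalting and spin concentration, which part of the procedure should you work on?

Work on the cleanup. An acidic junction deserves attention when unreacted substrate persists, as happens with the motif placed directly after the acidic end of the villin 4 disordered region. There, a spacer speeds ligation. Here, the crude mixture is already converted at 30 minutes, with the real partner at its working concentration. Whatever makes the villin junction slow, it is not limiting this preparation, and a spacer has no remaining substrate to turn into product.

Trace the loss in the ordinary way.

1. Save samples of the crude reaction, desalting fractions, concentrate and filtrate, and record their volumes.
2. Load equivalent proportions on an SDS-PAGE gel to find the step at which product disappears.
3. If product appears in discarded desalting fractions, correct the loading and collection volumes. If it appears in the filtrate, replace the concentrator or use a lower cutoff.
4. If it appears in neither, check for precipitate or adsorption, and try gentler concentration or another membrane.

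Keep the direct fusion and the present ligation conditions, and change the step that loses the protein.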